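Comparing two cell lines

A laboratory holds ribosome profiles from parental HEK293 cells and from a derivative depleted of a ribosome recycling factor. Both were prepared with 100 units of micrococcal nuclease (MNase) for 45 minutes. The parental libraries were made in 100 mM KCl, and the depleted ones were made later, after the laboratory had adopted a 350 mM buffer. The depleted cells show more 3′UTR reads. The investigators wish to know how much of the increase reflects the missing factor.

These libraries cannot answer the question. It may seem that the stricter buffer makes the increase more convincing, but the buffer alone could produce it. Footprints in 3′UTRs are stable to salt and vulnerable to nuclease. Their share is typically higher at 350 mM than at 100 mM and declines as digestion proceeds. Salt thus belongs among the digestion variables, probably because it slows MNase.

The remedy is to prepare both lines side by side. Divide each lysate between the two salt concentrations and apply a range of MNase doses to each. Assess digestion from sucrose gradients, footprint lengths and the 18S rRNA read fraction. Calculate 3′UTR reads divided by total mRNA reads, and compare the lines only at the same salt and the same extent of digestion. An excess that persists in replicates can then be linked to the depletion, though it does not establish translation.

Support for the salt effect is limited and varies between laboratories. The parental series shows whether it occurs locally and how large it is.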